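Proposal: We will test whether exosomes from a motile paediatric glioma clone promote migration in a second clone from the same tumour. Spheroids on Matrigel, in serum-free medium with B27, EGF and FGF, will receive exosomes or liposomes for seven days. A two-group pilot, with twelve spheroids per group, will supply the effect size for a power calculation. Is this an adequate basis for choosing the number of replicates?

Review: The calculation will inherit whatever the pilot's contrast measures, and this contrast is between cultures that already have a factor and cultures given more of it. Such differences can approach zero even for an essential factor. Pharmacologists meet a related difficulty when a sphingosine kinase inhibitor seems ineffective at selective doses, possibly because serum hands the cells the lipid that the enzyme would have made.

Your recipients release exosomes of their own, into a medium with strong growth factors. Saturation hasn't been proved, but added exosomes can appear inactive in such cultures while being able to support migration. The pilot could then demand an absurd sample size, or persuade you to quit.

Please pilot suppression with add-back instead. Choose a GW4869 concentration, probably 10–20 µM, that lowers vesicle release per cell and is tolerated for seven days. With DMSO matched, run vehicle plus liposomes (A), vehicle plus exosomes (B), inhibitor plus liposomes (C) and inhibitor plus exosomes (D), giving 10 µg/mL exosomal protein every 48 hours. Make D − C the primary comparison, allowing for only partial rescue, and plan enough independent experiments to test the interaction, (D − C) − (B − A).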